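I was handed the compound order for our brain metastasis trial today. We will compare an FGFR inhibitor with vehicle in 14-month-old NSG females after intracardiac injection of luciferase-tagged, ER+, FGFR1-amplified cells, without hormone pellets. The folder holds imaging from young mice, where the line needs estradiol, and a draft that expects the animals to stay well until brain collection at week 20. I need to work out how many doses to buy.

Doses depend on how many mice I treat and for how long, and the young animals can tell me neither. Estrogen dependence changes with the host. Past a year of age, mice can develop metastases throughout the body as well as the brain without supplementation. Removing their ovaries would not prevent that.

So I should assume that most controls will carry systemic disease, and that it may force euthanasia before week 20. I need separate head and body measurements, humane limits for body burden, and a collection date both arms can reach. Otherwise I could end up comparing early control brains with late treated ones. The drug might also act outside the brain at this age.

For numbers, I divide the affected survivors I want by survival times brain incidence. Provisionally, 12/(0.65 × 0.8) rounds up to 24 per arm, which gives twelve only on average. The order is then 48 mice times the doses per mouse.

Those rates rest on thin evidence. I will first buy enough for an aged pilot to establish incidence, usable duration and tolerability.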